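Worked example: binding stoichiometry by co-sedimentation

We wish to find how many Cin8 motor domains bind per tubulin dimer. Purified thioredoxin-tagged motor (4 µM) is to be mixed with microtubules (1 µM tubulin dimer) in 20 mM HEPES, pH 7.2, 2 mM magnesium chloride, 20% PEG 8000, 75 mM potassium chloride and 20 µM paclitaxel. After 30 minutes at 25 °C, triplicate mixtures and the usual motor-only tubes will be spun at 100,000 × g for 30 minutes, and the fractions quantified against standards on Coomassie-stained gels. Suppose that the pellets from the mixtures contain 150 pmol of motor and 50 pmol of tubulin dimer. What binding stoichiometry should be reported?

Dividing 150 pmol by 50 pmol gives three motors per tubulin dimer, but this is a binding stoichiometry only if the motor reached the pellet by binding to microtubules.

Most of the buffer gives little reason to doubt that. HEPES, magnesium and 75 mM potassium chloride are ordinary conditions, and no glycerol is present. Disulfides could form without a reductant, but they are unlikely to aggregate most of the motor in 30 minutes at pH 7.2.

The 20% PEG 8000 is a much larger concern. At this concentration it is a protein precipitant, in the range used for fractionation and crystallisation. Its excluded-volume effect promotes motor self-association, bundles microtubules and can drive protein onto or into those bundles. A thioredoxin tag cannot be relied on to prevent this. The effect could easily be large enough: if all the tubulin pelleted, the reaction volume was 50 µL and contained 200 pmol of motor. One-to-one binding plus precipitation of half the input would give exactly the observed result. The ratio could thus largely reflect the four-to-one mixture supplied.

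The motor-only tubes will probably show a substantial pellet, and their values are needed before any calculation. Even so, subtraction would not reliably rescue the measurement. Binding changes how much free motor is available to precipitate, and bundles can collect motor that would remain soluble alone.

No binding stoichiometry should be reported from these figures. They show only an uncorrected pellet ratio of 3:1 under precipitating conditions. The assay should be repeated without PEG, using motor precleared by ultracentrifugation, a defined nucleotide state and a motor titration at fixed tubulin. A background-corrected plateau near three, with little sedimentation of motor alone, would then support three motors per dimer.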